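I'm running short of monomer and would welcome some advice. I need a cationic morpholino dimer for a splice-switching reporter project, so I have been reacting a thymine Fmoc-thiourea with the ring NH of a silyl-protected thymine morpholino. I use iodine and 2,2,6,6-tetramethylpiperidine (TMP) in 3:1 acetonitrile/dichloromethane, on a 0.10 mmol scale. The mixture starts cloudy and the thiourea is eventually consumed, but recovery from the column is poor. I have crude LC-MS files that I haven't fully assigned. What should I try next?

The standard iodine/TMP recipe was designed for primary amines, and with your secondary amine the base becomes a rival reactant. Hindered as it is, TMP attacks the carbodiimide, and the resulting adducts are the chief side products. Search your files for a neutral mass of thiourea + 107.16 Da.

Leave TMP out altogether, since a smaller dose still competes. Use N-ethylmorpholine, which has no NH and cannot give a stable guanidine. Do not skimp for fear of losing Fmoc, because the group withstands a large excess and the yield benefits.

Try these starting quantities:

1. Dissolve your amine (0.11 mmol) in 2–4 mL of dry dichloromethane alone. Your thiourea does not dissolve in the acetonitrile mixture.
2. Add 30 mg of iodine, followed by 127–253 µL of N-ethylmorpholine (1–2 mmol).
3. Add the thiourea (0.10 mmol) last, and stir at room temperature until it is consumed.
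4. Verify the dimer at thiourea + amine − 33.99 Da.
5. Evaporate, extract with ethyl acetate, wash with aqueous thiosulfate, concentrate and purify.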